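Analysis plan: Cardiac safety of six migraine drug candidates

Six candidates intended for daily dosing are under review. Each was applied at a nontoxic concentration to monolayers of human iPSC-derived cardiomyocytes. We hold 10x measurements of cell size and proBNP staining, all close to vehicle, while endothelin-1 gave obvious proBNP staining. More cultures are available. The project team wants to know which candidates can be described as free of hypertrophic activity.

Clearing all six now could pass a drug that raises NPPA or NPPB mRNA two- to fivefold. Both imaging readouts can overlook such a response in these cells, even when a powerful agonist stains well. Clearance will therefore depend on quantitative PCR of every candidate.

**Exposure.** Cultures at least 30 days old, from five differentiations, will receive candidate, vehicle, 100 nM endothelin-1 or 10 nM bryostatin-1 for 24 hours without serum. Bryostatin-1 checks sensitivity to moderate activity.

**Calculation.** For each gene, ΔCq is its Cq minus the mean Cq of ACTB and 18S. Fold change is 2^−(ΔCq treated − ΔCq vehicle). Technical replicates will be averaged, with confidence intervals calculated across differentiations.

**Decision.** A candidate is negative only if both controls respond and the upper limits for both genes lie below a cutoff based on vehicle variability. Our provisional 1.5-fold cutoff is unvalidated. Borderline candidates will be rerun.

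**Scope.** A positive indicates hypertrophy-associated signaling without establishing growth. Evidence on imaging sensitivity across lines is limited, so we will also image bryostatin-1 wells.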